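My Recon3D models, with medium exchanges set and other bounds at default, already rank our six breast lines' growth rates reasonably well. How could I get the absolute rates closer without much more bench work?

Your best return will come from realistic uptake rates for each line, followed by one shared calibration of energy demand. A medium recipe says what is available, but predicted growth depends on how fast the cells consume it.

Start with published data. Jain and colleagues (2012) measured consumption and release across the NCI-60, including MCF7, T47D, MDA-MB-231, BT-549 and Hs578T. Use those rates where your lines overlap, allowing perhaps 20 to 30% either way, and use the median scaled by cell size elsewhere. Convert carefully to mmol/gDW/h, because dry mass, typically a few hundred picograms per cell, scales every bound. For example, 200 fmol per cell per hour at 400 pg is 0.5 mmol/gDW/h.

Before fitting, close any default sinks that supply material, confirm that the model cannot make ATP with all uptakes shut, and check that you are maximising the full growth biomass reaction. In version 3.01, closing the triglyceride sink stops growth on lipid-free medium because the generic acyl groups (Rtotal, Rtotal2 and Rtotal3) have no synthesis route. If that happens, pool real fatty acyl-CoAs into Rtotal-CoA, keeping CoA balanced, make the three forms interconvertible, and represent any serum lipids as explicit uptakes.

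If predictions remain too high, fit a single ATP maintenance flux across all six lines, starting around 1 mmol/gDW/h. If that barely affects growth, inspect the exchange reduced costs, since an essential amino acid is probably limiting. An overly tight amino acid bound is also the first suspect when predictions are too low.

If you can spare one experiment, measure glucose, lactate and ideally glutamine in spent medium over 24 to 48 hours of exponential growth. Include cell-free wells and starting and final cell counts, and note cell diameter to help estimate mass. This gives exchange and growth rates under your own conditions.

Validate by fitting on five lines and predicting the sixth in turn, comparing against ln(2) divided by doubling time. Do the same with a single scaling factor applied to your present predictions. If that performs equally well and you only need growth rates, use it and report it as an empirical calibration.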